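When one number merges parts that change differently, a strong effect in one part can shrink or disappear.

Shortly after losing their tear glands, rats may blink less while a filament presses the eye, yet more as it is withdrawn. A combined count suggests heightened sensitivity and conceals the reduced response to pressure.

In worms at 25°C, a diet may prevent early deaths without helping later survival. A test that weights deaths equally throughout life can then overlook a real gain in mean lifespan.

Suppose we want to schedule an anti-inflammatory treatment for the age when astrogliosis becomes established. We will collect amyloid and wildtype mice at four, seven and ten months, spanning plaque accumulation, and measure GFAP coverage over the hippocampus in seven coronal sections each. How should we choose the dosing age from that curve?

Each point on the curve merges cells that may be changing in contrary ways.

- Astrocytes clustering at plaques match pressure blinks and early deaths, as the response of interest.
- Distant astrocytes, which may lose GFAP, match release blinks and late deaths.
- Overall coverage matches the combined count and the whole-life test.

The curve could stay flat or dip below wildtype while focal astrogliosis grows, leading us to treat too late. This pattern appears in some laboratories and not others, so look for it before setting dates.

At every age, measure total coverage and then clustered coverage from the same mask, filtered by size. Pilot a lower limit of 1400 µm² and hold the chosen value constant. Plot both measures by subregion, since they may diverge, and schedule dosing for when clustered coverage clearly exceeds that of age-matched wildtypes.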